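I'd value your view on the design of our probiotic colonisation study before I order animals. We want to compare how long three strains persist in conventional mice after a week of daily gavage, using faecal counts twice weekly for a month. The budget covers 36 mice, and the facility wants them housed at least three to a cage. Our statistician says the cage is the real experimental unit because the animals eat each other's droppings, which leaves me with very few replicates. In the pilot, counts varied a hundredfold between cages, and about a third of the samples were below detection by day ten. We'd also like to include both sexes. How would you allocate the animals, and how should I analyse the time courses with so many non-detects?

Your statistician is right. Use twelve cages of three, giving each strain two male and two female cages. Randomise within sex, mix bedding for two weeks before dosing, and change gloves between cages. Four cages per strain will detect only large differences.

If the strains can be distinguished on plates, I would instead give all three to every mouse. That provides twelve within-cage comparisons, although it measures persistence under competition.

Analyse log counts with a censored mixed model (brms in R does this), with strain, time, their interaction and sex as fixed effects, and mouse nested within cage as random effects. Treat non-detects as left-censored rather than substituting zeros. Time to two consecutive negatives makes a useful secondary endpoint.

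Add samples during the first three days after dosing, and plate more material to lower your detection limit.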